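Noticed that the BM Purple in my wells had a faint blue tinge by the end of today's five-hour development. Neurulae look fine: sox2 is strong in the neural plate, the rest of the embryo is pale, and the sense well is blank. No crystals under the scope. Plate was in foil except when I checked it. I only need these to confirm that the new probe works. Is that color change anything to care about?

No, that's nothing to worry about. BM Purple often picks up a faint blue tinge over several hours, from slow spontaneous substrate breakdown and a little light exposure. Strong sox2 in the neural plate, pale surrounding tissue and a blank sense control show that your probe works.

If you haven't already, stop the reaction with a few PBS washes, postfix in MEMFA for about an hour, and take your pictures. Note the probe concentration and five-hour development time for next time.

On longer runs with weaker probes, just swap in fresh substrate if it turns distinctly blue or starts to precipitate.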